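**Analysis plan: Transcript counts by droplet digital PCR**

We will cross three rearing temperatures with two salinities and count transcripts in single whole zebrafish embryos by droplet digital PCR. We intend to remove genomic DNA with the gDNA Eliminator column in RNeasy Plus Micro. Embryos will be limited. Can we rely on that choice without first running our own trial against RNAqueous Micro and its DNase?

Yes. The choice concerns extraction from one zebrafish embryo, exactly the input at which the ranking holds, and a different counting instrument does not alter the RNA. The Eliminator column leaves barely any DNA, while RNAqueous preparations stay contaminated after their DNase and retain some after another digest.

Routine sample checks will use qPCR without reverse transcription for elfa and the multicopy repeat loopern4, which detects traces that elfa misses. We will omit the kit comparison and process all six groups with RNeasy, always including the Eliminator step.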